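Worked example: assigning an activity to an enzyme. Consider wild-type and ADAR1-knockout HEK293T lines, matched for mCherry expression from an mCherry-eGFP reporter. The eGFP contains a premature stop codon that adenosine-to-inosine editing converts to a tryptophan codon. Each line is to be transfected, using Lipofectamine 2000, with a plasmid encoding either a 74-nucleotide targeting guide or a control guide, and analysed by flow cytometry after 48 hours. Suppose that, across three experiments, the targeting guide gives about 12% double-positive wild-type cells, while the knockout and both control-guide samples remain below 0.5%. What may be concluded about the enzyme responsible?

I need to ask what separates these two lines besides ADAR1, because the control guide establishes the background in each but cannot show that both are equally able to report editing.

Guide delivery is my first concern. Matching mCherry controls for reporter expression, but does not necessarily show equal uptake or expression of the guide plasmid. However, falling from 12% to below 0.5% is a difference of more than 24-fold. Both lines are HEK293T, which transfects readily, and a delivery difference of roughly twofold would be far more plausible than the near-total failure needed. Other clonal quirks face the same difficulty.

I also wonder whether losing ADAR1 could make cells respond to the guide-reporter duplex by activating PKR, suppressing translation or dying. ADAR1 does restrain double-stranded RNA sensing, so this would not automatically cancel against a control guide. But HEK293T cells tolerate its loss relatively well and have weak innate responses to such RNA. Erasing nearly all eGFP would require severe shutdown or selective loss of transfected cells, which seems unlikely with this short duplex.

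Finally, I consider whether the green signal could arise without editing. Spontaneous readthrough and mCherry spillover should also appear with the control guide, and both controls are low. A signal that needs both the targeting guide and ADAR1, at a codon that adenosine deamination repairs, is most simply explained by editing.

I conclude that endogenous ADAR1 is the enzyme responsible for essentially all the detectable guide-directed reporter editing in these cells. This does not mean that ADAR2 could not use the guide, since HEK293T expresses little of it, and it does not distinguish the p110 and p150 isoforms of ADAR1. The 12% is the fraction of cells crossing the fluorescence threshold, not the fraction of transcripts edited. Restoring ADAR1 and sequencing the site would add confirmation, but the assignment is already well supported.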